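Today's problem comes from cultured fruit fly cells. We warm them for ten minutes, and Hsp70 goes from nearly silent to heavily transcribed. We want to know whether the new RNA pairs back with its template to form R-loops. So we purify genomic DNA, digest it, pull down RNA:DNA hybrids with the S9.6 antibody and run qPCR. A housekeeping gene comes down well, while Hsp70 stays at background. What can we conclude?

Those numbers come from whatever hybrids outlasted extraction and digestion. At abruptly activated genes, hybrids can go undetected, probably because they fall apart without fixation. Your housekeeping control speaks only for its own locus, so Hsp70 remains an open question.

Instead, express tagged RNase H1, which binds hybrids, and add formaldehyde while the cells are still warm. Then sonicate, immunoprecipitate the tag and run qPCR. We call this R-ChIP. Its advantage rests on limited yeast evidence, so in flies, check that signal rises with heat and exceeds both intergenic DNA and heated empty-vector cells.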